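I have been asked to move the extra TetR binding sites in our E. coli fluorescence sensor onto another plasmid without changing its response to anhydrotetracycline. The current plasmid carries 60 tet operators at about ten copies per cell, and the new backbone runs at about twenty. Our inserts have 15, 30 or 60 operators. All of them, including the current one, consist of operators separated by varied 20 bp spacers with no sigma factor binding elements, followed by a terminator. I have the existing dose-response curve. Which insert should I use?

My first thought is to match the number of sites per cell. Is there any reason a site would be worth more in the new construct?

There would be if I were going from operators inside intact promoters to bare ones. Bare, spaced operators sequester TetR more effectively, even when the promoters have no gene behind them. An equal-count swap of that sort should raise leak, reduce fold induction and move the response to lower inducer concentrations. But my old and new arrays are both bare and have the same spacer design. No promoter context is being removed, so ordinary counting is right.

Sites per cell equal repeats × operators per repeat × plasmid copy number. We now have 60 × 1 × 10 = 600. At twenty copies I need 600/20 = 30 operators, so I will use the middle insert.

1. I will clone it into the new backbone in our recA-deficient host and confirm its length by restriction digest.
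2. I will prepare sensor strains with the old array, the new array and each empty backbone. A backbone can alter growth and output by itself, so each array needs its own control.
3. I will run all four together over our usual inducer range, including zero, and record growth and fluorescence.
4. I will fit f(I) = αk + kIⁿ/(Kⁿ + Iⁿ), where I is inducer concentration, αk is leak, k is amplitude, K is the midpoint and n is steepness. Then I will compare K, leak and fold induction, which is (1 + α)/α.
5. I will repeat the digest after passaging and check cell-to-cell variation, since repeats can be lost and extra repressor sites tend to add noise.

The copy numbers are approximate, and the side-by-side curves will show how close the match is. I can start cloning the 30-operator insert today.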